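Why would a cleanup step create new contaminants? In today's reading, a DNA copying reaction is cooled so that an exonuclease can destroy spare primers. But the polymerase, Dpo4, is still working, and extends paired primers into dimers that resist digestion. The cure is to remove polymerase and nucleotides on a column first.

What I take from this is that a reaction doesn't end just because the protocol has moved on.

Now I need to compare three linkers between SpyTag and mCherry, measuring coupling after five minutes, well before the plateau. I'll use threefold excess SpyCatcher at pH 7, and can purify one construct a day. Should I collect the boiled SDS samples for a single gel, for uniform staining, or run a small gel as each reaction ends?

The single gel means keeping unspent reactants together, and wherever that happens, surviving activity can add product in the interval. SpyCatcher would be my lingering polymerase, uncoupled mCherry my spare primers, and late conjugate my dimers. The match has an awkward limit: dimers show up as new bands, whereas late conjugate would hide in the very band I'm measuring. My first linker could win simply by having waited longest.

Although boiling in SDS sounds final, SpyCatcher/SpyTag coupling seems able to continue afterwards, possibly because some catcher refolds. I don't need a column, since electrophoresis itself separates the partners. I'll take the daily gels, heating each sample in SDS buffer at 95 °C for five minutes and running it without delay. To handle staining differences, I'll calculate coupling as 1 − U/U0, comparing the unshifted band, U, with an equally loaded unreacted reference, U0, on the same gel.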